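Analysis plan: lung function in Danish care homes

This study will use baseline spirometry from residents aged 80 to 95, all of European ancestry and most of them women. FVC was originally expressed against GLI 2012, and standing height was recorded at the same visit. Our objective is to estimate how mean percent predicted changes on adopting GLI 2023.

We will first evaluate both equations at residents' ages and heights, separately by sex, to find where they cross. At average height, GLI 2023 overtakes the European FVC prediction near 78 in women and 91 in men, so our mean may fall despite the usual expectation of a gain. The suspected, unverified cause is that constant ancestry weights let European predominance in old age shape the pooled curve.

We will then multiply each original percentage by the ratio of old to new predicted volume and present both means, overall and on each side of the crossover.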